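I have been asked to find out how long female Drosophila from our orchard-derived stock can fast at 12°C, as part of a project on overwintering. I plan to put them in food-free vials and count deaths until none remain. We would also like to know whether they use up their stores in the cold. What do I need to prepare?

My first instinct is agar in phosphate-buffered saline (PBS). But at 29°C, females of one laboratory genotype survive longer on agar containing only the holidic diet's ions, trace metals and acetic acid buffer. Whether chilled orchard flies benefit needs testing.

I'll split one batch between the two media, both at 2% agar, using a few vials of 15 each and counting deaths twice daily. Neither curve can demonstrate empty stores, so I'll assay triglyceride and glycogen in dying flies. If mineral agar prolongs life, I'll use it. Otherwise, I'll stay with PBS.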